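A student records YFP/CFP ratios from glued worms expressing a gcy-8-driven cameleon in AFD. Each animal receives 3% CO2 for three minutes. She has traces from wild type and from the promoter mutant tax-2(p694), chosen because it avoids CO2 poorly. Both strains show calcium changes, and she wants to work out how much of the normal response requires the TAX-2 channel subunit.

A mutant's trace reflects TAX-2-independent signaling plus any TAX-2 function remaining. A promoter deletion can spoil behavior without making that remainder zero, so testing requirement means also imaging the null, ot25.

Each trace contains a dip, a late rise and a removal spike. Averaging cancels opposing phases, so compute (Rf − R0)/R0 for each, where Rf is that phase's ratio and R0 precedes onset or, for the spike, removal. Both mutants still respond, but the rise is enhanced in p694 and absent in ot25.

Finally, gcy-8 expression depends on tax-2, so the null needs longer exposures, with matched controls.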